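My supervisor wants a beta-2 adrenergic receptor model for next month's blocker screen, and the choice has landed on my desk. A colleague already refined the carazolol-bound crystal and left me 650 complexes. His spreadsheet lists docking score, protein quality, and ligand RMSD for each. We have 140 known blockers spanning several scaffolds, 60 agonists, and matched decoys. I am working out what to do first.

My instinct is to sort by RMSD, but carazolol gets deleted before screening. A pocket molded around a reversed carazolol might suit other scaffolds, while a near-perfect pose might leave a pocket that screens worse than the crystal. I will ignore that column.

What I need is variety to test. I will shortlist 25 complexes on the equally weighted, normalized docking and quality scores, then record their contacts as fingerprints by residue and interaction type. Hierarchical clustering on Jaccard distance, 1 − (shared contacts / contacts in either), starts with a cut at 0.6. Each cluster sends its best scorer forward, even a cluster of one strange pose.

Those models and the crystal each get three docking runs of blockers, agonists, and decoys, with the best score kept. I will compare early blocker recovery against decoys and agonists separately. I must also split it by scaffold, since refinement will flatter carazolol's relatives.

Support for this approach is narrow, so I will reserve some blockers to check the winner, which may be the crystal.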